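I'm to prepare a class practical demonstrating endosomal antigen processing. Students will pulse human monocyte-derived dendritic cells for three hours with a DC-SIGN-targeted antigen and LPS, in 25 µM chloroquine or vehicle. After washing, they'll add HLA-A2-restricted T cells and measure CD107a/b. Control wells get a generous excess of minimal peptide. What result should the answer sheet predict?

The only evidence that the cells remain otherwise competent will be their response to one powerful stimulus. A response that has levelled off can stay level through a considerable loss of function. I remember that a Borrelia mutant which colonises normal mice badly can equal its parent in immunodeficient ones, probably because bacterial numbers approach a ceiling. A smaller inoculum exposes the defect.

Excess peptide is my permissive host. It probably saturates the T cells even with less MHC-I available, while the small amount released from antigen cannot. So I expect a lower antigen response and an unchanged control, which students will too readily credit to blocked processing.

The answer sheet must say that this chloroquine exposure can itself lower surface HLA-A2 without disturbing the control. That rests on little evidence, and could explain hardly any of the inhibition or all of it. I'll add an HLA-A2 stain on matching wells and have students divide background-subtracted fluorescence with drug by that with vehicle. If it falls, their conclusion stops at "drug-sensitive". For assigning a route, they'll use 0.25 µM epoxomicin, 10 µM MG132 and 5 µM cathepsin S inhibitor, separately with and without simultaneous LPS, which can make the same antigen's presentation proteasome-dependent.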